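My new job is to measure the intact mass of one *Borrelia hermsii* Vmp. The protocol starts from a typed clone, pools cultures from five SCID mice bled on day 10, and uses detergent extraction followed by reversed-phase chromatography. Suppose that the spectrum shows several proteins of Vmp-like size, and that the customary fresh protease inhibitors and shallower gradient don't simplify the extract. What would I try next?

Both fixes assume that the cells made one protein and the trouble came afterwards. Yet uniformity is checked only at the start. A lineage able to swap the gene it expresses can diversify during growth, whether or not anything favours the newcomers.

These spirochetes swap vmp genes by conversion, which needs no antibody. My extra masses could be other serotypes' proteins, gathered from five animals into one tube. I could waste weeks treating them as degradation products.

SCID mice don't hold this organism to one serotype, and I should assume that most day-10 cultures are mixtures. That rests on little evidence, and why variants are so abundant is unknown, so I'll test our material first. I'll amplify each unpooled culture's expression locus, digest it completely beside the inoculum's, and look for added bands and superimposed sequencing peaks.

If they appear, I'll move the harvest forward and shorten outgrowth. The pilot will begin on day 3, a date borrowed from immunocompetent mice and unproven in SCID mice. If few cultures pass even then, I'll reclone by limiting dilution and retype.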